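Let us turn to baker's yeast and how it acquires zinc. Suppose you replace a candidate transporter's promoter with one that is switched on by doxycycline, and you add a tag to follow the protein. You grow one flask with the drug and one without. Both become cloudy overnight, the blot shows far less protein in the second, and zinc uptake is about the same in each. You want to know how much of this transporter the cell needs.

Ask yourselves which of those flasks contains normal yeast. Possibly neither does. The replacement promoter may be too weak even when induced, or the tag may hinder the protein. Cloudy flasks are little comfort, because generous medium can feed cells with poor uptake. And when you divide one flask's rate by the other's, whatever handicap they share divides out.

So set up two more flasks, containing the original strain with and without doxycycline. Measure initial uptake per cell in all four at the same growth phase. First divide the induced strain's rate by that of the treated original, and call it B. Then divide uninduced by induced, and call it W. If the drug does nothing to the original strain, B times W gives the share of normal uptake left.

When B is near one, your two-flask experiment stands. When B is low and W is near one, you have compared two defective cultures, and the cell may well need its full supply of transporter. Check a tag-only strain, and test a deletion.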